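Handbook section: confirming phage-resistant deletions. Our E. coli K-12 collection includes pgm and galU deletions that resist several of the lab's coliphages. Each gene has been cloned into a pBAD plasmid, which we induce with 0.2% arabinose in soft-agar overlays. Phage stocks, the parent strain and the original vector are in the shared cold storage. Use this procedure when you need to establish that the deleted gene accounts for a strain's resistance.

1. Pour lawns of the parent, the mutant with empty vector and the complemented mutant, each with and without arabinose. Induction also supplies sugar, which may reverse the defect unaided.
2. Spot tenfold dilutions of every phage, since phages sharing a receptor can respond differently. Divide each titer by the parent's titer on the same medium.
3. Read the empty-vector mutant on arabinose first, because this lawn decides the interpretation. Vector in the parent cannot replace it. Neither can a pathway map or a polysaccharide assay, since routes may be unknown and traces of receptor may permit plaques.
4. Credit the gene only with the gain over that lawn. If both mutant strains are equally sensitive, repeat with a native promoter or non-sugar inducer.
5. Accept uninduced rescue if the empty vector gives none, because the promoter can leak.
6. Test the plain mutant with galactose and other sugars, including any glucose used for repression, because resistance may depend on medium. Evidence for inducer rescue is narrow, so these plates must establish whether it occurs in K-12.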